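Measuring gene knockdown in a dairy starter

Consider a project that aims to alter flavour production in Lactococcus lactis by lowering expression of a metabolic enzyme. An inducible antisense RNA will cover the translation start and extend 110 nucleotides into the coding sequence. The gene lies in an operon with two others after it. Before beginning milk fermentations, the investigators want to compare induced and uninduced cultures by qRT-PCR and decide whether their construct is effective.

Primer position can decide the outcome of this measurement. In Staphylococcus epidermidis, an antisense RNA with self-pairing ends can reduce the yycF signal at its binding site by about two orders of magnitude while leaving downstream signals nearly unchanged. A downstream assay then makes an active construct appear inert. Agreement between laboratories is incomplete, and in Lactococcus the effect is a possibility to test by measuring both positions.

Design the principal amplicon to span the end of the targeted region. Here, primers at +30 to +50 and +175 to +195 would serve. The second site is absent from the antisense and its vector, which prevents their exponential amplification. Confirm that vector DNA gives no product, and that adding inducer to empty-vector cells does not alter the signal.

Design three further amplicons, one downstream in the target gene and one in each following gene. Collect early and late samples, for instance 6 and 12 hours after induction, because apparent knockdown can diminish over a few hours. For each amplicon separately, calculate:

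ΔΔCt = (target Ct − reference Ct) induced − (target Ct − reference Ct) uninduced

Fraction of signal remaining = 2^(−ΔΔCt)

This fraction describes one site, and does not by itself give the loss of whole transcript or enzyme.

Next, test the assay. Prepare a 1:1 mixture of induced and uninduced RNA before reverse transcription, and measure it beside the unmixed samples at both target-gene positions. It should lie midway between them on a linear scale. A much lower value indicates interference, which can make knockdown look stronger than it is.

Use enzyme activity or protein abundance when interference appears or both positions stay level, as antisense can inhibit translation without depleting RNA. A single downstream assay becomes acceptable once the two positions have shown matching declines. Until then, run both and give the spanning amplicon priority when selecting a construct for fermentation.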